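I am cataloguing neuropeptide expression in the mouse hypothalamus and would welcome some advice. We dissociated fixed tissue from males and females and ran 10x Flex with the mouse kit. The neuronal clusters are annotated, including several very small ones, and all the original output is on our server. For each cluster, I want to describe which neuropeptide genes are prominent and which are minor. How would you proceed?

I would hold off calling any gene minor until you have seen its individual probes. Flex usually combines three pairs per gene, but the best can yield upward of a hundred times more than the worst. With only one effective pair, a transcript may register at about a third of the level it would with three.

Use the raw probe-by-barcode matrix, limited to your accepted cells, with the sexes combined. Average each probe over all those cells, including zeros, and calculate r = probe mean / best probe mean in that gene. Provisionally set aside anything with r below 0.2, remembering that r is noisy for scarcely detected genes.

Next, plot the probes by cluster. One that looks feeble overall may be informative in a tiny neuronal population, while a dominant one appearing in unexpected cells may be off-target.

Once the list is settled, take the mean of each gene's kept probes cell by cell and normalize. Build the catalogue at cutoffs of 0.1, 0.2, and 0.3, and from unfiltered sums, flagging descriptions that change. The filtered version is not known to be more accurate, and neither version measures absolute abundance.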